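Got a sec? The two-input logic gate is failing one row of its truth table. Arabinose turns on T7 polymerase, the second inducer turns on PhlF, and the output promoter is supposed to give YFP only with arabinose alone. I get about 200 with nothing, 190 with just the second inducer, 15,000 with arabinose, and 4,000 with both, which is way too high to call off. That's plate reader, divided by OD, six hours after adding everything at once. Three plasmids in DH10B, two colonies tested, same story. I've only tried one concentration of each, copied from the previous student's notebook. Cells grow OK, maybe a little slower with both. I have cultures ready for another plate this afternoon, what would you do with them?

I'd give PhlF a head start and try less arabinose. YFP made before repression kicks in is stable, so timing is my best bet, followed by too much polymerase, then too little PhlF. Repressed T7 promoters keep a leak roughly proportional to polymerase, which extra PhlF won't remove.

1. Dilute to about OD 0.05 and add the second inducer either two hours before arabinose or together with it.
2. For both timings, cross arabinose at 1, 0.1, 0.01 and 0 times your current dose with second inducer at 0, 0.3, 1 and 3 times. Duplicates take 64 wells, leaving room for blanks.
3. Read YFP and OD every 10 minutes, and compare production rates.

If the head start fixes it, it's timing. If the off signal plateaus with more second inducer but drops with less arabinose, suspect that leak, though PhlF induction may simply have maxed out. Pick the doses with the best on/off ratio and healthy growth. If nothing helps, sequence phlF and its operator, then weaken the polymerase's ribosome binding site or the T7 promoter core.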